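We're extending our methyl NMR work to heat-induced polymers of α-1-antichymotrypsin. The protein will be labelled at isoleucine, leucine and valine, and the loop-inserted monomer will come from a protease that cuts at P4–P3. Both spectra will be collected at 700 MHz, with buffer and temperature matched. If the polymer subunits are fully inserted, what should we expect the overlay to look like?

You are testing for complete insertion with a yardstick that is itself incomplete, since that cut takes three residues off the entering strand. Nuclei report on their immediate surroundings, so wherever a standard lacks something, its neighbours can make an ordinary sample appear abnormal.

In α-1-antitrypsin, Glu-C leaves the strand four residues short and displaces methyl peaks near the base of sheet A by up to 0.3 ppm. I would therefore expect broad agreement in your overlay, with some outliers in that region that could pass for an interface. For your serpin this is only a suspicion, and I can't predict their size.

To settle it, make a second reference cut at P1–P1′, even at poor yield. For antitrypsin, that means chymotrypsin at about 1:1.5 enzyme to serpin by moles, overnight at 37 °C, sacrificing much of the protein as covalent complex. Your loop needs its own choice of enzyme and conditions, so run pilots, purify the free cleaved form and verify the site by mass spectrometry. Then overlay the polymer on both references. Outliers caused by the short strand should vanish against the P1–P1′ product.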